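Trim ITS2 reads with a sliding window before running DADA2

When profiling fungi with paired-end ITS2 reads, it is usual to leave reads essentially untruncated, since ITS2 length varies, and to expect quality filtering to affect all taxa about equally. Instead, the standard DADA2 ITS workflow can erase even a dominant genus. With fITS7/ITS4 primers and MiSeq 2 × 250 reads, median forward-read quality in Trichoderma drops abruptly near base 125, from about Phred 35 to 25. Samples rich in Meyerozyma show a similar drop near base 200. Trichoderma goes undetected even in a library made from its pure DNA, and in mixed samples the remaining fungi are inflated.

The poor Trichoderma reads come from the fungus's own DNA, and their low-quality tails make otherwise usable pairs fail filtering and merging. Why quality drops isn't established. Sequencing may run past the end of short templates, although a hard-to-sequence motif could also explain it.

Run Trimmomatic in paired-end mode with SLIDINGWINDOW:5:20 on the raw reads of every sample. Then remove primers, run filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, denoise and merge. Loosening maxEE alone is unlikely to help, since almost all untrimmed Trichoderma pairs that pass filtering still fail to merge.

With window trimming, expect about four fifths of raw Trichoderma pairs to merge, up from almost none. Mock community profiles then track the input DNA ratios, with Trichoderma somewhat overrepresented. Meyerozyma can rise from undetected to most of a sample's reads. The variable read lengths cause no evident splitting of sequence variants.

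The loss and recovery hold for Trichoderma in mock communities and in laboratory and field ant fungus gardens, and for Meyerozyma in field gardens. Clonostachys shows a similar quality bias. The standard workflow still detects the ants' cultivar fungus well, although trimming improves its read retention too. The extent of the bias in other fungi, habitats, primers and platforms isn't established, so don't assume they are safe. Start with the same trimming there.

To check your data, run a few samples with the worst raw-to-merged retention and one normal sample with and without trimming, comparing merged counts per genus and sequence variant lengths. Genera that appear or surge are the ones the standard workflow was losing. Trimming can remove the overlap that long amplicons need, so if long variants vanish, gentler trimming or concatenating pairs is the first thing to try.

Window-trim ITS2 reads before filtering, and don't conclude that a genus is rare or absent from an untrimmed analysis alone.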